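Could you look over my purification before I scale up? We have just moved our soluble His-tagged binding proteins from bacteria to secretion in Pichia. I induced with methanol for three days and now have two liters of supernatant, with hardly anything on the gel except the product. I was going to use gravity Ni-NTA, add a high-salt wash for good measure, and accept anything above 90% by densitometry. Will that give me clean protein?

Proteins secreted during methanol induction can pick up a yellow Pichia pigment that binds to them tightly and does not register in gel densitometry. You could pass your 90% threshold with a strongly colored sample. The attachment probably combines hydrophobic, charge and hydrogen-bond contacts, and even 1 M salt won't break it. I would replace your salt wash with the detergent LDAO (lauryldimethylamine N-oxide). Order that specific one, as you can expect nothing from Triton X-100 and only partial help from Empigen.

1. Dialyze some supernatant against PBS and divide it between two small Ni-NTA columns. Avoid loading redissolved ammonium sulfate pellets directly, because they may bind poorly.
2. Make 20 mM Tris, 150 mM NaCl, pH 8.0, and use it for all the following solutions.
3. Give each column 20 column volumes with 20 mM imidazole.
4. Give one column 20 volumes with 1% LDAO, saving what drips through. Give the control plain buffer.
5. Follow with 30 volumes free of detergent, then elute both with 300 mM imidazole.
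6. Bring the eluates to the same protein concentration and take full spectra with elution buffer as the blank. The pigment makes a wide peak at about 400 nm. You want no color and no detectable signal between 350 and 500 nm.
7. Run the saved wash on a gel to spot losses, and test both eluates for binding.

If the control is already free of pigment, scale up without LDAO. Otherwise, keep the wash provided that recovery and binding hold up. Please don't skip the pilot: the evidence covers only closely related nanobodies, and whether the pigment harms assays is unknown.

Should binding weaken, try 0.1–0.5% LDAO, confirming by spectrum that it still works. Failing that, try hydrophobic interaction chromatography, or cation exchange if your protein tolerates a pH below its pI. Finally, the long rinse does not guarantee that all the LDAO is gone, so quantify it before any detergent-sensitive experiment.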